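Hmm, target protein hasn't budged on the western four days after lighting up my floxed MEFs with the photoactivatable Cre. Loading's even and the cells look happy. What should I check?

Check whether the locus actually recombined, because my best bet is that too few cells switched. Run a genomic PCR that distinguishes the floxed and deleted alleles, using lit cells, dark cells and, if possible, cells given constitutive Cre. Watch for loss of the floxed band, since the shorter deletion product can look strong when only a minority have switched. A 20% deletion is easy to miss on a western.

If the locus is mostly intact, look at delivery first. MEFs transfect poorly, so check your marker or stain for Cre, and use lentivirus or nucleofection with selection if few cells are positive. A split Cre needs both halves in the same cell. If expression is good, check the light. Blue split systems want about 450 to 470 nm and often need hours of pulses, while PhoCl versions need about 405 nm. For blue, try 1 to 2 mW/cm² at the cells, 20 seconds every two minutes, for 4, 12 and 24 hours. A lox-stop-lox reporter makes this much quicker to tune.

If the floxed band has largely gone, the protein may simply be long-lived, especially in confluent or senescing MEFs that aren't diluting it by division. Run RT-qPCR with a primer inside the floxed exon. If that transcript is down, keep the cells dividing and blot again at days 7 and 10. Save a DNA pellet each time, since undeleted cells can take over if the knockout slows growth.

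If the band persists despite good deletion and extra time, test the antibody on a knockout or knockdown lysate, or try one against the deleted region. You could be seeing a cross-reacting band, or a nearly full-size product from a small in-frame deletion.

Should light activation stay weak, sort the reporter-positive cells. If yours is a stably expressed, dox-inducible PhoCl version, also check the map: Cre with PhoCl and ERT2 on both ends can photoconvert without recombining, possibly because release takes two cuts. In that case, try full-length Cre-PhoCl-ERT2-ERT2, which needs only one, and keep expression low and brief to limit leak. If you don't need spatial control, adenoviral Cre is the dependable fallback.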